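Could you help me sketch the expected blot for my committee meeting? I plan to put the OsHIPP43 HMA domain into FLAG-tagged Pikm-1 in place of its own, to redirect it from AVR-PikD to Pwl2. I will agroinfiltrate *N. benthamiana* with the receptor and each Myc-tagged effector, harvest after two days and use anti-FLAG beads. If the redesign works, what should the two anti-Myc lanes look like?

Draw a band in both lanes, and plan to demonstrate the switch with a cell death assay. This chimera still brings down AVR-PikD, without being activated by it and without detectable binding between that effector and the purified OsHIPP43 domain. Your beads recover anything associated with any part of the receptor, directly or through other proteins, so those two lanes alone would make success look incomplete.

1. Clone Pikm-1 without its HMA domain now, joining CC straight to NB-LRR. Expect AVR-PikD to come down with this too.
2. Run both effectors against wild type, chimera, deletion and an unrelated FLAG protein, keeping inputs matched.
3. Check the unrelated protein for background sticking. If it is clean, comparable chimera and deletion bands show that the rest of Pikm-1 is enough. A stronger chimera band suggests a contribution from the new domain or a misfolded deletion.
4. Score cell death with Pikp-2, as Pikm-2 makes this chimera autoactive. Include spots without effector, and confirm that AVR-PikD activates the wild type.

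If only Pwl2 activates the chimera, tell your committee that the specificity has switched.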